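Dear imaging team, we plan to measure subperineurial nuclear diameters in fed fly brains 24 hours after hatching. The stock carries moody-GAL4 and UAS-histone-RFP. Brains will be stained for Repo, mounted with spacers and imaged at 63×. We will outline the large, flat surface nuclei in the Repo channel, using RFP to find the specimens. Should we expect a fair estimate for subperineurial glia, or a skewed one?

Most users worry about squashing the brains, but your spacers take care of that.

Seeing a subtype driver beside a subtype claim did make us pause. A label can extend to cells that its name never mentions, and whenever it chooses what gets measured, those cells enter the average. In brains of this age, moody-GAL4 marks most subperineurial glia but also nearly half of the neuropil glia, so an average over red nuclei would blend the two.

In your protocol, however, the driver chooses nothing. You select nuclei by Repo, position and shape, which is how these subtypes are told apart. Neuropil glia lie deep in the brain and won't be outlined, however brightly they glow. Expect a fair subperineurial estimate, and go ahead with the outlining as planned.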